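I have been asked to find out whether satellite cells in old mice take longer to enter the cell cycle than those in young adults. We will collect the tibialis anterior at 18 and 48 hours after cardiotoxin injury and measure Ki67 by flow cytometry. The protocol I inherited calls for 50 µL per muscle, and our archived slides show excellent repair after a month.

Most people would keep the 50 µL, since the muscle heals so well. But a large cardiotoxin injection kills many satellite cells and delays division in the rest, and those effects fade long before a month. I could mistake sensitivity to injury for slow activation with age.

I will give both groups 10 µL at the same concentration, still expecting substantial loss. The guidance comes from young mice, so I will pilot both ages at both times, dividing cells per injured muscle by cells per age-matched uninjured muscle. Counts will accompany every Ki67 percentage.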